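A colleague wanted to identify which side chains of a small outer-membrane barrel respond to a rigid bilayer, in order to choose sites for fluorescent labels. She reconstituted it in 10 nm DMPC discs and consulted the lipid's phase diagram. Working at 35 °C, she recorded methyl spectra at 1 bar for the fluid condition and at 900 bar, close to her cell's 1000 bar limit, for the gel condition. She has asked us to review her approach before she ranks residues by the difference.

The ranking should wait, because both spectra probably represent mostly fluid discs. An embedded barrel can hold off gelation by about 600–650 bar, much like 10 °C of warming. Her differences would then mainly reflect compression.

The expected midpoint is 60 bar/°C × (T − 25 °C) plus that offset, or 1200–1250 bar at her temperature. She should repeat the experiment near 25 °C, where loaded discs should start fluid and gel around 600 bar.

Because the offset is known for only one system, she should measure hers. This means taking proton spectra of loaded and empty discs every 100 bar, after 15 minutes of equilibration, and finding the sigmoidal inflections in acyl-chain intensity. A true transition will move upward on warming and vanish with a low-melting unsaturated lipid.

She can then rank residues across the loaded-disc transition, checking for second peaks before treating lost intensity as broadening. Even then, responsive residues need not touch rigid lipid, since simulations suggest that the nearest two shells remain disordered.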